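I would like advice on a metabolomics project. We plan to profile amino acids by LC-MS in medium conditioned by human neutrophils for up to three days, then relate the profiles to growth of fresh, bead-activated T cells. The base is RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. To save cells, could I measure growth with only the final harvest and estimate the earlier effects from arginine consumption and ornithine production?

Measure growth for every harvest you profile, because extrapolating backward would give the wrong sign. In your medium, supernatant taken within minutes or after a day increases proliferation, despite appreciable arginase activity at one day. Arginine depletion makes it suppressive at two days and stops growth at three. Ornithine production alone therefore does not establish suppression.

Use 2.5 million neutrophils/ml, with and without 1 mM nor-NOHA from time zero. Sample at 30 minutes and 24, 48 and 72 hours, splitting each sample between immediate quenching for LC-MS and the T cell assay. Process cell-free and inhibitor-only media identically. Add a culture starting with 1,000 µM arginine to confirm that suppression depends on its loss.

Look at rising compounds as well as falling ones. The stimulatory activity at 72 hours is smaller than 3 kDa. It might be a nutrient your medium lacks, but nobody has identified it, so test any candidate by adding it to unconditioned medium. Build your model from matched profiles and growth measurements, allowing effects above and below control.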